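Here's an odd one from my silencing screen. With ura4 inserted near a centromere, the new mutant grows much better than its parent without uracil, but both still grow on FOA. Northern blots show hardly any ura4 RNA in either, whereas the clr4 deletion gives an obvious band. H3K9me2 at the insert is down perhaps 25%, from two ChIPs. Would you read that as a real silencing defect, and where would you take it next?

Yes, I'd read it as a probable weak silencing defect. Growth without uracil needs very little Ura4, so it can reveal derepression that a Northern misses. Growth on both media also fits variegation, with some cells expressing ura4 and others keeping it silent. The clr4 deletion shows you are far from complete loss, but a 25% drop from two ChIPs is within ordinary noise, so I wouldn't lean on that yet.

Next I'd do RT-qPCR on three or four independent cultures each of parent, mutant and clr4 deletion, grown nonselectively. Measure ura4 and the native dg and dh transcripts against act1, with no-RT controls, and make sure the primers don't detect ura4-DS/E if your strain carries it. Plate counted cells from the same cultures on complete, uracil-free and FOA media, because colony counts expose differences that heavy spots hide.

Meanwhile, backcross the mutant and check that the phenotype segregates independently of the insert. The main alternatives are a change at the reporter itself, an inherited expression state, or better growth on limited Ura4 for metabolic reasons. Crossing in a fresh centromeric ade6 reporter addresses all three. Pink or sectored colonies on low adenine, against a red parent, would be persuasive evidence of a silencing defect, and would show whether it variegates.

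If that holds, test reporters at the mating-type locus and a telomere. A centromere-specific effect points toward RNAi, making centromeric siRNAs the next measurement, while a general one suggests shared heterochromatin machinery. That is also the time to repeat H3K9me2 ChIP and add H3K9me3 and Swi6, since silencing can weaken with H3K9me2 largely intact.

Should the RNA stay flat and ade6 stay red, compare Ura+ colonies after restreaking and sequence the insert before investing further. I wouldn't spend more time on Northerns.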